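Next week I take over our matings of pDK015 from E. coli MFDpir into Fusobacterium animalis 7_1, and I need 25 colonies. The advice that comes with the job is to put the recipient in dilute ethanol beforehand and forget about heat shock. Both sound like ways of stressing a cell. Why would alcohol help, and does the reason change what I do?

The effect is clearer than its cause. In this pairing, ethanol raises transconjugants per recipient about fourfold, and 15 minutes at 42°C gives no significant gain, even though heat helps some other bacteria. So I can't treat the two stresses as interchangeable.

Ethanol may alter membrane permeability so that DNA enters more easily. It could also kill recipients, which would raise the ratio by shrinking its denominator without giving me extra colonies. Which explanation applies is unsettled, but I don't need the answer to use the treatment.

What I do need is a lot of cells, because transfer stays rare either way. Untreated recipients yield 10^-8 to 10^-7 transconjugants each. Dividing 25 by those figures gives 2.5 × 10^8 to 2.5 × 10^9 recipients, so I'll work at the top of that range.

I'll grow 2.5 × 10^9 recipients, leave out the heat shock, and expose them to 12% (vol/vol) ethanol for 15 minutes. Then I'll wash them, add the donor, mate anaerobically for 18–20 hours, and plate the whole mating on selection.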